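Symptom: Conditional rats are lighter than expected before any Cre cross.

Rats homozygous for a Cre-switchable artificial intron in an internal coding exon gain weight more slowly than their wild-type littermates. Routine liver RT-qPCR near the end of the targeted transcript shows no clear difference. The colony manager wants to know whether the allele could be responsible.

Possible cause: The cassette's donor may be joining the following exon, deleting the host exon's tail from some messages now and potentially all after Cre. Distant primers still count these messages.

Action: Repeat qPCR across the junction between that tail and the following exon. Normalise both assays to a reference gene and wild type. A lower junction value supports skipping, which sequencing can confirm. Alleles differ and the frequency is unknown, so check before blaming this one. Keep wild-type controls, and use an insertion site where losing the tail causes a frameshift and early stop.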